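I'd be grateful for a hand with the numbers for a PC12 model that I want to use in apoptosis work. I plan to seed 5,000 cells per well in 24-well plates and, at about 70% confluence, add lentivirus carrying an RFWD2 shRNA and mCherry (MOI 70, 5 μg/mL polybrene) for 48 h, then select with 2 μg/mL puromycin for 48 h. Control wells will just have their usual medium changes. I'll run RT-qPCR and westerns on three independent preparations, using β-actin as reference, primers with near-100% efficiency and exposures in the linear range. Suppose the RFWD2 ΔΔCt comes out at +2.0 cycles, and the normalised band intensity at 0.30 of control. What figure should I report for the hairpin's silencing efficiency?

Let's start with the conversion. With near-100% primer efficiency, each cycle is a doubling, so a ΔΔCt of +2.0 leaves us one quarter of the control transcript, a 75% reduction. A normalised band of 0.30 in the linear range gives us a 70% reduction in protein. Those agree well, and four days is a reasonable time for protein to follow its message down.

Now we should ask how much of that belongs to the hairpin, since our controls see no virus, polybrene or puromycin. Could the procedure itself lower RFWD2? To explain the result, it would have to cut the transcript fourfold relative to actin. An MOI of 70 can stress cells, but we have no particular reason to expect such a large, selective fall in this gene, whereas it is just what a working hairpin produces. If we allow, for illustration, a 20% shift in baseline either way, we get 0.25/0.8 or 0.25/1.2 remaining, which is roughly 69% to 79% knockdown. Our reading barely changes.

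We might also wonder about actin, because the unselected controls could be more crowded at harvest. Again, we would need a severalfold change to manufacture this result, in both RNA and protein. That is unlikely, and we would see it in the raw actin Ct values and bands at equal input.

So we report about 75% knockdown of RFWD2 mRNA as the silencing efficiency, with about 70% reduction in protein alongside it. We describe both as measured in the puromycin-selected population, normalised to β-actin and relative to untransduced cells, with the spread across the three preparations. When we move on to apoptosis, we will want a non-targeting hairpin taken through the same infection and selection, because those stresses can affect cell death directly even when they hardly move RFWD2.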